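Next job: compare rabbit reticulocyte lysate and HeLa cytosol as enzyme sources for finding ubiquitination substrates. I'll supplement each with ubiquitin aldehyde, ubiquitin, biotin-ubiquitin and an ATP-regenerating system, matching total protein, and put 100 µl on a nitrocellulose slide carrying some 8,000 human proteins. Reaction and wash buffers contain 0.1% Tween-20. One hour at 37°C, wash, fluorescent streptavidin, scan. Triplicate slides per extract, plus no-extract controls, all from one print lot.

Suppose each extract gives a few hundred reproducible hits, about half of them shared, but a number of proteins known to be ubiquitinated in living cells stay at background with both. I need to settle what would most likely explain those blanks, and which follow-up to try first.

A spot lights up only if the extract supplies an active E1, a suitable E2 and an E3 that recognises that protein as it is presented on the slide. Recognition often needs a prior phosphorylation, a binding partner or a particular cell-cycle state. Reticulocytes are highly specialised, and HeLa cytosol is depleted of membrane-bound and chromatin-bound ligases, so each offers only part of a cell's repertoire. The printed proteins are also immobilised, and some will be misfolded, scarce or lying with the relevant surface hidden.

Could the Tween be suppressing conjugation? It is a mild non-ionic detergent that soluble ubiquitination enzymes generally tolerate at 0.1%, and it cannot wash off covalently attached ubiquitin. A few hundred reproducible, extract-dependent hits would indicate that the cascade works in its presence. It is an unlikely explanation for the blanks, so I'll keep it in the buffers.

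The most likely explanation is that the right ligase, or the signal that makes the substrate recognisable, is missing or inactive in both extracts. Having only half the hits in common fits this, since it suggests that the enzyme source already determines much of what is seen. Poor presentation on the slide is the next candidate. Either way, a blank does not contradict ubiquitination in living cells.

The first follow-up is to choose a handful of blank proteins with well-defined E3s, confirm with an antibody that their spots contain protein, and repeat the reaction with the purified E3 and its E2 added, plus the priming kinase where one is needed. Unsupplemented extract will run alongside. If signal appears, the extract lacked the necessary activity. If a spot stays blank, I'll test the same protein in solution with the same supplemented mix and blot for a ubiquitin ladder. Modification there would point to immobilisation as the obstacle.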